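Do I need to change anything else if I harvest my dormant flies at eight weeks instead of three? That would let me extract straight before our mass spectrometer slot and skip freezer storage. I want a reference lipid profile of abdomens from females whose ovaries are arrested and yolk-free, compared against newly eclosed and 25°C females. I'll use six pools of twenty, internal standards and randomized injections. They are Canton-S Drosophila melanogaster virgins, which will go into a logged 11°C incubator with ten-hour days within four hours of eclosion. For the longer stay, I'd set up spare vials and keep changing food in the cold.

Your mass spectrometer will register the lipids in whatever twenty abdomens contain, ovaries included. Calling that a profile of arrested, yolk-free females requires that the cold established arrest and that the arrest lasted until harvest.

The first part is well supported, since virgins moved to 11°C and short days within four hours of eclosion should not yet have made yolk. Spare vials cover deaths, changing food in the cold avoids warm spells, and internal standards and randomized injections deal with extraction losses and drift.

But what shows that the ovaries are still arrested at eight weeks? The incubator log only shows that the conditions held. Dormancy in Drosophila melanogaster is shallow, and females can gradually resume yolk deposition during prolonged cold without any warming. Three weeks is a reasonable point to expect arrest, whereas by eight there is a real risk that a sizeable fraction has escaped it.

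Would a few escapees matter? Yolky oocytes are rich in lipid, and making them draws on the fat body, so they could pull your reference toward the 25°C profile. Pooling would conceal this, because six pools with similar shares of escapees would agree nicely. You could dissect and select every female, but that adds considerable work and still leaves you with older survivors whose reserves have had five more weeks to change.

What does the extension buy? It only avoids freezing, which is usually a small concern for snap-frozen tissue held briefly at minus 80°C. You can get the same benefit by moving the start date.

Keep the three-week harvest, and put the flies into the cold five weeks later than planned, so that they are ready just before your slot. If the cohort is already committed to its date, harvest it at three weeks and freeze it alongside identically handled comparison groups. Do not extend to eight weeks.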